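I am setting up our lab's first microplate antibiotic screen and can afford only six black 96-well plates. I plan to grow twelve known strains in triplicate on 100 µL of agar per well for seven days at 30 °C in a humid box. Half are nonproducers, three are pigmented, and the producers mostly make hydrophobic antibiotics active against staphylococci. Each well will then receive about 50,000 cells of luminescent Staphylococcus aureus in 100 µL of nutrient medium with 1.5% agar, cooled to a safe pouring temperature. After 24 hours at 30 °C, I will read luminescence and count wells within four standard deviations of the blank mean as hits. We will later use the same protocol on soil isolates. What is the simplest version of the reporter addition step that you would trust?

I first wonder what the agar in the overlay is for. On a Petri dish, it holds the reporter still so that inhibition zones stay visible. Here the walls separate the tests and the readout is total light, so I don't need that function.

Could it do harm? A well has an area of about 32 mm², so the layer is 100 mm³/32 mm² ≈ 3 mm deep, much thicker than a usual overlay. Hydrophobic antibiotics may stay concentrated near the producer, while reporters fixed at the top get the least drug and the most oxygen. Because a hit must be almost as dark as the blank, even a thin glowing layer could hide a real producer. Molten 1.5% agar can also set in the tips. Softer agar would ease pipetting but still hold cells away from the source.

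Would a small drop of cells be better? It shortens the distance, but week-old agar may be exhausted, so starvation could mimic inhibition. Keeping 100 µL of fresh medium guards against that.

That leaves broth, which lets cells and compounds mingle. Pigments could dim the signal, but are unlikely to extinguish it when read from above. My larger concern is that the resident strain could spread through the liquid and consume oxygen or nutrients, darkening the reporter without an antibiotic. Your six nonproducers test this directly, although soil isolates may be more aggressive.

I would omit the agar and add the 50,000 cells in 100 µL of room-temperature nutrient broth. I expect more even dispensing and, with moderate confidence, fewer missed producers. My one precaution is to spend the first plate comparing broth with your overlay: 12 strains × 3 replicates × 2 formats = 72 wells, with reporter-only controls and blanks in the rest. Continue with broth if the producers go dark and the nonproducers, including any pigmented ones, stay bright.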